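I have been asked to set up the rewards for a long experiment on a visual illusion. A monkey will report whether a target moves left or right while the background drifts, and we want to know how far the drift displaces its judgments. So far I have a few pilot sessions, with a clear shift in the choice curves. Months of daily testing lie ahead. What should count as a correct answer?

Paying for physical direction teaches compensation. Paying randomly, always or never on ambiguous trials does too, since the remaining errors fall mostly on one side. My reward boundary must follow the percept.

I'll interleave stationary backgrounds and, with informative priors, update this after every trial:

Pr(right) = lapse + (1 − 2·lapse)Φ((direction − P_c − D)/noise_c).

Here Φ is the cumulative normal, P_c each background's perceptual shift (zero when stationary), and D a shared decision bias. "Right" pays above P_c's posterior mean and "left" below. I'll exclude D so that side preferences still cost reward.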